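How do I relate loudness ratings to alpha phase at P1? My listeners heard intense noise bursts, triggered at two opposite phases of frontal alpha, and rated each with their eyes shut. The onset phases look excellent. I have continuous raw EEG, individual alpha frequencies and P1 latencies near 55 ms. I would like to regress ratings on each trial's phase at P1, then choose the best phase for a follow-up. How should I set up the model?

Best answer: Compute your predictor from a raw window that ends at P1. Take its Fourier transform, remove negative frequencies and double positive ones. Multiply by the complex response of a causal band-pass covering 0.75 to 1.25 times that listener's alpha frequency, transform back, and keep the final angle, θ. This is the endpoint-corrected Hilbert transform.

Then fit rating = b0 + b1 cos θ + b2 sin θ per listener. Ratings peak at atan2(b2, b1), although two tight, opposite clusters constrain that optimum poorly, so consider adding intermediate targets.

With ordinary zero-phase filtering, your conditions could end up only tens of degrees apart at P1 despite those excellent onsets. The likely cause is later evoked activity spreading backward, so you would partly be predicting loudness from the response itself. Such bunching is no reason to discard trials as mistargeted.

That explanation is unproven, but you can add an average random-phase response to silent sham trials and see whether they bunch too. Finally, causal filters lag, so interpret θ as where the earlier rhythm was heading.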